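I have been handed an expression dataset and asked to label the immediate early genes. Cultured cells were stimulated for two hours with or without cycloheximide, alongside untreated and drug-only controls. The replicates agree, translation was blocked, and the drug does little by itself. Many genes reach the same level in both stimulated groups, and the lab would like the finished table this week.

I can't assign those labels yet. A second phase transcript could lose half its induction at one hour and catch up by two, perhaps because feedback repressors aren't made. Clean controls wouldn't reveal that. I'll find each gene's first rise, then repeat all four conditions there and later. From linear untreated (U), stimulated (S) and combined (B) values, I'll calculate inhibition as 1 − (B − U)/(S − U). Staying below 20% from onset supports immediate early, while 20–80% early means probable second phase. Meanwhile, I'll write "cycloheximide-resistant at 2 h, class unresolved."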